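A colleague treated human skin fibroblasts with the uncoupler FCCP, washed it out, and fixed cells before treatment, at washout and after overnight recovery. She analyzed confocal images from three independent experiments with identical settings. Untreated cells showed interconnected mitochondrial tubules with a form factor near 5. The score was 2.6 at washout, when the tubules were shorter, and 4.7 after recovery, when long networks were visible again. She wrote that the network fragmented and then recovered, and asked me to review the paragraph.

Look at the starting shapes first, because they determine how form factor should be read. The index is perimeter²/(4π × area), with a floor of 1 for a circle. When mitochondria begin as dots near that floor, buds and constrictions can lift the score during fission. An increase then needs separate size measurements, preferably from electron micrographs, before anyone calls it elongation.

Her untreated cells have interconnected tubules scoring near 5, and even at washout the mitochondria are short tubules well above the floor. Neither comparison starts from round dots. Cutting a network into shorter pieces lowers the score, rebuilding it raises the score, and her images agree with both changes. The standard reading is right, and she does not need electron microscopy to support it.

I recommended keeping the conclusion. She should plot the mean from each experiment at all three time points and place a representative image under each. Her paragraph describes morphology, which fixed cells can show. She would need live imaging only if she wanted to add claims about how often fission or fusion occurred.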